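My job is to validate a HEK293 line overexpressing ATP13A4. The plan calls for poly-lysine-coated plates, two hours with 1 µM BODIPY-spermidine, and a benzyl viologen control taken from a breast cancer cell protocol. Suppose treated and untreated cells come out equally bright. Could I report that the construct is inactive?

I would be judging a protein by a blocker borrowed from another cellular background. Such a blocker may really target some supporting step, which the new host need not share. Benzyl viologen possibly acts upstream of ATP13A4, so equal brightness could make me discard a perfectly good line.

I can't say how HEK293 will respond. But this drug lowers native uptake in a breast cancer line while sparing uptake in breast epithelial cells overexpressing ATP13A4, so a flat result would settle nothing. I'll compare parental, wild-type and catalytically dead D486N cells, piloting both benzyl viologen (1 mM, 90 minutes) and the competing substrate MGBG (10 µM, 30-minute pretreatment), with a viability check. MGBG works in both breast settings, which makes it my first choice. If wild type far outshines the mutant, the construct is active, and I'll keep whichever drug narrows that gap.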